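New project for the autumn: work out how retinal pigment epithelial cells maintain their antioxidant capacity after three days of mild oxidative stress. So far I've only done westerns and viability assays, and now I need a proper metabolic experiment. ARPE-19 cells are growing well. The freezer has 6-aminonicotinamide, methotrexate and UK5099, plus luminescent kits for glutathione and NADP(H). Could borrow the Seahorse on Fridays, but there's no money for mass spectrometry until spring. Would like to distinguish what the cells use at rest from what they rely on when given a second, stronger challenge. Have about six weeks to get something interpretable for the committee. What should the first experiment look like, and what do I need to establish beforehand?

Stress the cells for three days, add inhibitors only afterwards, and measure glutathione recovery from a stronger challenge.

1. Spend two weeks establishing, in confluent cultures, a mild dose leaving over 90% viability (try 50 to 100 µM peroxide daily), a recoverable 30-minute challenge, and each kit's linear range. Use pyruvate-free medium, since pyruvate scavenges peroxide.
2. Compare naive and stressed cells with vehicle, methotrexate (10 µM) or UK5099 (5 µM) for one hour, or slower-acting 6-aminonicotinamide (100 µM) for about four. Keep inhibitors present throughout recovery. Longer methotrexate exposure may also inhibit NADP+ synthesis, so check total NADP(H) if you extend it.
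3. Measure GSH/GSSG before challenge, immediately after and 30 to 60 minutes later, with NADPH/NADP+ and cell counts in sister wells. Run three independent repeats.

Effects before challenge indicate resting use, while effects only on recovery indicate reserve. Use the Seahorse just to confirm that UK5099 works.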